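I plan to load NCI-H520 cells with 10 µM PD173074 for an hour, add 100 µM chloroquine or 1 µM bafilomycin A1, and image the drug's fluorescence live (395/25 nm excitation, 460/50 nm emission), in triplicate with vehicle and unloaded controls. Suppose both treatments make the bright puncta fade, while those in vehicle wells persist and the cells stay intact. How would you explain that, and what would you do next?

PD173074 is a lipophilic weak base, so it can cross membranes uncharged and accumulate once protonated in lysosomes. Chloroquine buffers those compartments and bafilomycin stops their proton pump. Either would let the drug escape into the cytoplasm and medium, where it is too dilute to look bright.

Could the additions create the fading optically? Chloroquine absorbs mainly below about 360 nm, and bafilomycin further into the ultraviolet, so neither should contribute much in your channel. Your unloaded controls check that, and added fluorescence wouldn't erase puncta anyway. Concentrated chloroquine might quench the drug locally, but chemically unrelated bafilomycin is very unlikely to do the same at 1 µM.

The drug could also stay put and dim as pH rises. However, the same rise removes the gradient holding it there, so dimming is more likely to accompany release than replace it. Persistent vehicle puncta argue against bleaching or simple washout.

I'd read this as pH-dependent lysosomal trapping, reversed by both treatments. Next, confirm colocalisation with a red LAMP1 marker or preloaded dextran, measure the drug's fluorescence at pH 4.5 to 7.4 with and without each agent, and quantify it in cells and medium by LC-MS. Phospho-FRS2 or phospho-ERK would then test whether release improves FGFR inhibition.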